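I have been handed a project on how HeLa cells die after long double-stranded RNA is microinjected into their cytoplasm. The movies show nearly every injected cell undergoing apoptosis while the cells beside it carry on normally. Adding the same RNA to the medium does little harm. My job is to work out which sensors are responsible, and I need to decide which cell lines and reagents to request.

Above all, I must test endosomal signalling together with PKR. I will inject wild-type, PKR knockout, TRIF knockout and double knockout cells, tracking them from 3 to 24 hours. I will also inject after blocking endosomal acidification with 20 µM chloroquine for six hours.

A purely cytosolic panel would fall short, because healthy neighbours reveal nothing about an injected cell's own endosomes. TLR3–TRIF signalling barely kills until PKR halts translation and depletes cFLIP, which restrains caspase 8. Partial protection from TRIF loss or chloroquine, with full protection from double loss, would implicate both pathways.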